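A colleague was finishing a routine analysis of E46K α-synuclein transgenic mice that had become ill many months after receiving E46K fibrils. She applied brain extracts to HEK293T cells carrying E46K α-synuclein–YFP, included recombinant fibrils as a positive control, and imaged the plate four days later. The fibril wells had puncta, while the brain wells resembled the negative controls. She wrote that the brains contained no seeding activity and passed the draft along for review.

Seeds that accumulate in a brain can be invisible to a reporter of identical sequence in dividing cells. Neurons have months to build up aggregates, whereas HEK293T cells divide about daily and may dilute slow-growing aggregates away. Her conclusion therefore does not follow. Nor does the fibril control rescue it, because fibrils can seed different reporters before and after their time in a mouse.

The essential correction is to repeat the assay with full-length α-synuclein–YFP carrying both E46K and A53T. The first mutation is meant to fit the seed, and the second to speed aggregation. She should proceed as follows.

1. She should run the double mutant beside her original line. This choice reflects both her inoculum and her host. Multiple system atrophy seeds, which E46K blocks, would call for wild-type or A53T cells, and unfamiliar seeds would call for a wider panel.

2. Her positive control should be brain with independently confirmed aggregates, and her negative control should be brain from control-inoculated mice.

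3. At about four days, she should divide total aggregate fluorescence by cell count. Baselines differ severalfold, so each line must be judged against its own negative control. She should keep whichever separates the controls best.

4. For any brain that remains negative, she should stain for phosphorylated α-synuclein and blot for insoluble total α-synuclein. Finding aggregates would point to an unsuitable reporter. A clean stain, however, would not exclude seeds.

5. For any positive brain, she should multiply the injected mass by the fraction of brain loaded per well and divide by well volume. This ceiling on leftover inoculum should lie well below the detection limit from a fibril titration.

Support for the double mutant is narrow, and the role of growth rate has not been tested directly. Her own control brains should settle the choice before she rewrites the sentence.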